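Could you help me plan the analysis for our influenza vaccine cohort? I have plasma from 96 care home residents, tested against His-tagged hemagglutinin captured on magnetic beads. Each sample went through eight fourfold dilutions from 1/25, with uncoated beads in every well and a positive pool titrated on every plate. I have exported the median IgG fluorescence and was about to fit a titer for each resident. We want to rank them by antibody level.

Before fitting anything, overlay all the curves without rescaling them. On beads, different plasmas can level off orders of magnitude apart, so a flat stretch may still carry information about antibody level. A fitted EC50 only locates each curve's own midpoint. Two residents whose signals differ a hundredfold throughout would get identical titers.

If the heights differ widely, proceed as follows.

1. Subtract the uncoated-bead signal in each well.
2. Calculate the area under the curve against log dilution, using the same range for everyone, and rank residents on that. Do not force a shared upper plateau.
3. Also calculate log(hemagglutinin-bead signal / uncoated-bead signal) at 1/100.
4. Use your pool to track drift between plates.
5. Run a weak-to-strong subset in an independent quantitative assay. Compare Spearman correlations for area, log ratio and EC50, and look for flattening among the strongest samples.

That last check matters because support for this approach comes from one assay format. Treat the ranking as semiquantitative. Should your curves share one plateau, your planned titers are fine.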